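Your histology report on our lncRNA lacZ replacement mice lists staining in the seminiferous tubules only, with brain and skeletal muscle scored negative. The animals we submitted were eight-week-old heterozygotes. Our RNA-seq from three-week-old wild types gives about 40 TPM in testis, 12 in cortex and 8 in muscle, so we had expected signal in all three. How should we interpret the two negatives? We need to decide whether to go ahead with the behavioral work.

Read both negatives as "reporter not detected," which does not exclude expression or justify canceling the behavioral work. One lacZ copy may fall below X-gal sensitivity at 8 to 12 TPM. Alternatively, expression may decline by eight weeks, or the replacement may have removed tissue-specific enhancers.

1. Run RT-qPCR on wild-type cortex and muscle at three and eight weeks to test for a decline.
2. Measure lacZ RNA in eight-week heterozygotes, including testis. Its presence suggests limited staining sensitivity or translation, while native RNA alone suggests a silent reporter.
3. Use RNAscope on wild-type brain to locate expression and guide your choice of assays.

I would proceed once cortical expression is confirmed at either age, since juvenile expression can shape adult behavior. Include grip strength and rotarod, because muscle weakness could confound other tests.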